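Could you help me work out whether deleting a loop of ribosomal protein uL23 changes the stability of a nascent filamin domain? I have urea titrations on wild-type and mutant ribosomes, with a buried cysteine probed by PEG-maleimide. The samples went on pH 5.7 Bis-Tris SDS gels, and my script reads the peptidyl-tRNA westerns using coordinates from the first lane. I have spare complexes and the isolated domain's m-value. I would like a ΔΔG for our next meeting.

Check those coordinates before comparing anything. Peptidyl-tRNA can migrate faster after incubation at intermediate urea, even with SDS present. Bands may slip out of your boxes, creating or hiding a stability difference. This is known from one protein system, so do not assume that your two preparations shift equally.

1. Titrate both preparations without PEG-maleimide and locate the band in every lane.
2. After incubation, digest some of each sample with RNase A and run it alongside. A flat free-chain row shows that the movement depends on tRNA and is no evidence of unfolding or cleavage. If it persists, examine digestion, proteolysis and gel quality.
3. Redraw your boxes lane by lane, and calculate f = labelled/(labelled + unlabelled) from resolved bands in the linear range.
4. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. Stay below about 3 M unless you have verified ribosome integrity.
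5. Assuming that your isolated-domain m applies to both, report ΔΔG = m[C(mutant) − C(wild type)].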